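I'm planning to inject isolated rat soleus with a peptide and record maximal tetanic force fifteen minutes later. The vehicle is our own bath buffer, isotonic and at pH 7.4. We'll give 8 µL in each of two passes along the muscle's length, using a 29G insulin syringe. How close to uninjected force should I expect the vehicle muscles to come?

Most people would ask whether the vehicle upsets the tissue chemically, but yours is the buffer it already sits in.

The route matters more, because it runs through an array of long, force-bearing cells. A fine track can intersect a surprising share of such an array, and each cell struck probably loses much more than the part touched. Soleus fibers are angled to the muscle's axis, so I suspect your controls will be distinctly weak, and you might wrongly blame the volume.

The nearest guide is rat EDL, where two lengthwise 30G passes take away about 30% of maximal specific force, mainly at high stimulation rates. The loss is much the same dry or with 20 µL of saline. Soleus architecture and your gauge differ, so 70% remaining is only a provisional guess.

Measure it with untreated, needle-only and vehicle muscles, equally handled and stimulated on the tetanic plateau. If puncture is responsible, the last two should fall together. In that case, try a single or shorter pass before lowering the volume.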